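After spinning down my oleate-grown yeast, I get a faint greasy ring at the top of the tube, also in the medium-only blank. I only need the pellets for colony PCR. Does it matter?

No, it doesn't matter for colony PCR. The ring is almost certainly undissolved oleate, which floats when you spin, and seeing it in the blank shows that it comes from the medium.

Just keep most of it out of the reaction:

- Draw off the ring and supernatant with a pipette, so the grease doesn't drain back over the cells.
- Resuspend the pellet in 0.5 to 1 mL of water, move it to a fresh tube and spin for a minute at about 5,000 g.
- Lyse as usual, or heat a pinhead of cells in 20 to 50 µL of 20 mM NaOH at 95 °C for 10 minutes. Spin briefly and use 1 µL of supernatant in a 25 µL PCR.

If you get no band, try the lysate diluted tenfold, since too much cell material is a likelier inhibitor than a trace of oleate. Oleate-grown or old cells can also be harder to lyse, so lithium acetate and SDS lysis followed by ethanol precipitation is a good fallback, especially for products over about 1 kb.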